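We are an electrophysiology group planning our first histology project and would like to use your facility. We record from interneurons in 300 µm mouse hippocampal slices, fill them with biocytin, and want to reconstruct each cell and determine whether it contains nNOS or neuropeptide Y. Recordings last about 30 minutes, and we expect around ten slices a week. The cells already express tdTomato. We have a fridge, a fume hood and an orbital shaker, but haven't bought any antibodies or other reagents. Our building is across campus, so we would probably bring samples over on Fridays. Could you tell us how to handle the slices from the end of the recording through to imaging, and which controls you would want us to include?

Fix the slices in your lab, bring them on Fridays, and stain them whole, since resectioning complicates reconstruction. Settle fixation first, because routine 4% paraformaldehyde can hide nNOS in hippocampal interneurons, and shortening it may not help. On spare filled slices, compare 1% for one, two and four hours with 4% overnight, stained together. These times are untested starting points. Choose the shortest that preserves tdTomato and morphology. If NPY or fine axons need 4%, score nNOS in separate, lightly fixed slices.

Record with about 0.2% biocytin, withdraw the pipette slowly so the soma reseals, and allow 10 to 15 minutes for diffusion. Fill one cell per slice, photograph its position and note which face is up. Fix flat in the fridge, using paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, and handling fixative in the hood. Wash three times, then refrigerate in PBS with 0.02% azide, one slice per labeled well. Don't leave them in fixative until Friday, as that can weaken staining. Lightly fixed slices are fragile. Transport them cool and dark in filled tubes.

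Buy goat anti-nNOS and rabbit anti-NPY with published validation in mouse brain, cross-adsorbed donkey secondaries in Alexa Fluor 488 and 647, donkey serum, and streptavidin Alexa Fluor 405. This leaves red for tdTomato, which survives fixation. Blue is weaker at depth, so if fine axons matter most, use streptavidin 488 and test one marker per slice in far-red.

Block for two hours in 5% serum with 0.5% Triton X-100. Incubate in primaries, starting around 1:500, for three days at 4 °C with gentle shaking. Wash for several hours, add secondaries and streptavidin at 1:500 for one or two nights, and wash again. Mount cell side up with a 300 µm spacer. Take confocal stacks of the soma first, then tile the arbor at 20x to 40x with steps of 1 µm or less.

Pilot this on spare slices. Include no-primary and single-primary controls, a tdTomato-only slice for bleed-through, and an unrecorded slice in each batch, plus perfusion-fixed sections as an initial positive control. Light fixation reveals nNOS in pyramidal cells, so don't use them as negative controls.

The main pitfall is false negatives, because whole-cell recording can also wash out both markers. Keep recordings as short as practical, and score a cell as undetected only when neighbors at the same depth stain clearly. Even then, weak expression can be missed. Check processes in thin confocal planes, since they can show nNOS when the soma doesn't.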